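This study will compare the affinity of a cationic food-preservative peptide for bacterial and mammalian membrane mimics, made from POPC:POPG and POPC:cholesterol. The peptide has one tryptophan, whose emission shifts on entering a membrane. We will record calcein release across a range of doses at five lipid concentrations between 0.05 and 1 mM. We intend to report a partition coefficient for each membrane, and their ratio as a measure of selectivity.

**Rationale.** Release curves alone will not establish affinity. For L18W-PGLa on POPE:POPG, leakage yields coefficients as much as roughly eightfold above those from tryptophan emission, a difference that does not identify the accurate one. If our peptide behaves similarly, and to a different degree on each membrane, the selectivity ratio will depend on the assay. Leakage could mislead if it reflects insertion and defect formation as well as binding, and spectra could mislead if surface-bound peptide emits like free peptide.

**Validation.** Before the full series, we will apply both estimates below at two or three identical peptide and lipid concentrations per membrane. In parallel, we will remove vesicles by ultrafiltration and measure free peptide directly. Buffer, temperature and incubation time will match, and lipid-free samples will establish recovery.

**Leakage estimate.** We will fit the total peptide P giving a fixed release against lipid L as P = x(L + W/K). Here x is apparent bound peptide per lipid, K is the partition coefficient, and W is the water concentration, 55.3 M at 37°C.

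**Spectral estimate.** Dye-free samples will equilibrate for 1 hour and be excited at 280 nm while stirred. After subtracting vesicle blanks, we will fit a peptide-only standard with one log-normal band and each sample with two. The free band will keep the standard's position, expected near 355 nm, and its width. Its amplitude and all parameters of the bound band, expected near 330 nm, will float. Free peptide F equals the standard's concentration times the sample-to-standard ratio of free-band amplitudes, giving x = (P − F)/L and K = xW/F. We will cover all doses and the full 0.05 to 1 mM range, because one point would misrepresent a coefficient that changes with concentration.

**Reporting.** Both coefficients will be labelled apparent, and neither will be rescaled by eight. We will calculate selectivity from spectra at matched concentrations, substituting separation values wherever those conflict with the spectra.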